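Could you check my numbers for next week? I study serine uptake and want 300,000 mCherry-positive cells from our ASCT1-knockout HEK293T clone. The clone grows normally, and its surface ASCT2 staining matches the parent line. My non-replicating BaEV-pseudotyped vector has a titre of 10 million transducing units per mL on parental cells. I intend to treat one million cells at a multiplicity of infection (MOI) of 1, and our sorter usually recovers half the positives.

Your usual dose calculation is appropriate. A parental titre becomes misleading for BaEV when the target loses ASCT2 and must rely on human ASCT1, which can make entry roughly a thousand times less efficient. Your clone has normal surface ASCT2, so it retains the receptor that accounts for most of the measured titre.

1. Calculate the volume as cell number × MOI/titre. One million cells at an MOI of 1 need 0.1 mL of your stock.
2. Transduce under the conditions used for titration, and keep an untreated well for setting the gate.
3. Expect a positive fraction near 1 − exp(−1), or about 63%, and read the actual value when you set up the sort.
4. Calculate the sort input as yield/(positive fraction × recovery). Here that is 300,000/(0.63 × 0.5), or about 950,000 cells.

Growth during the few days needed for mCherry expression should give you a comfortable surplus. Bring about two million cells and book an ordinary session. You have no reason to change envelope or run a special dose pilot.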